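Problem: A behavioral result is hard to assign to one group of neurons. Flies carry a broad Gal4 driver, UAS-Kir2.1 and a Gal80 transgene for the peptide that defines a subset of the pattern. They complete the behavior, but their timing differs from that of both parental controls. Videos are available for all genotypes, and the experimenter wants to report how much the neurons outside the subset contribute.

Possible cause: The subset may still express some Kir2.1. Its signature promoter need not produce enough Gal80 for your driver, and completed behavior does not exclude this.

Check: Replace Kir2.1 with mCD8-GFP, keeping the driver and Gal80. Stain for GFP and the peptide at the scored stage, starting with the segments most important to the behavior. Double-labeled cells are incompletely protected.

Remedy: List the other genes those cells express and try their Gal80 lines. Keep one that clears GFP from the subset while preserving it in the targets. With MIP-Gal4, for example, exchange CCAP-Gal80 for Pburs-Gal80 or Burs-Gal80 to remove residual activity from the ecdysis-triggering cells of abdominal neuromeres 1–4. Repeat the timing with the old line, the new line, no Gal80 and both parents.

Cautions: A replacement can alter coverage too. Expect bursicon lines to leave the CCAP/MIP cells of neuromeres 8–9 silenced, and validate any attempt to cover them by also including CCAP-Gal80. Their advantage is known only from qualitative larval staining, so confirm it with your insertions.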